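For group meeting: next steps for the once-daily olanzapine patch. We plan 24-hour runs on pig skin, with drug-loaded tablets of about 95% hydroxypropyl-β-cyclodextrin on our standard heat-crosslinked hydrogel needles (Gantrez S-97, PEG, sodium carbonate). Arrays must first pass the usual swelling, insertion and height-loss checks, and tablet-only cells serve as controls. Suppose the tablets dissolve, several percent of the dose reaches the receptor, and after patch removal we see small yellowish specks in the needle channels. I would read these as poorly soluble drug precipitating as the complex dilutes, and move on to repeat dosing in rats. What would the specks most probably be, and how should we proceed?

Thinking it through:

Olanzapine is yellow and poorly soluble, so precipitation is tempting. But for a simple one-to-one complex, dilution lowers drug concentration and solubilizing capacity roughly together. Precipitation would need something more, such as supersaturation from the tablet, a pH shift or displacement by skin lipids. Those are possible, but the color alone only suggests that drug is present.

What else could sit in a needle channel? The needle itself could, and it would be stained yellow after a day of carrying olanzapine. Sodium carbonate increases swelling by limiting ester crosslinking, which also leaves a weaker gel when wet. Meanwhile, your tablet is almost entirely cyclodextrin and dissolves into a concentrated syrup. That can compete for water, enter the network and change how it swells, plausibly stressing the junction between baseplate and swollen tips. Tips gripped by skin could then tear off at removal.

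Your checks would not exclude this. Insertion and height loss test dry needles, and routine swelling tests omit the tablet. Tablet-only cells have no needle channels, while drug can reach the receptor whether or not the needles later come out whole.

I therefore think the specks are more probably drug-stained hydrogel fragments, although my confidence is moderate and the cyclodextrin's role is less certain. Crosslinked polymer would not simply dissolve away, so daily dosing could accumulate it in skin.

Hold the rat study for one more 24-hour skin run, comparing arrays under drug tablets, cyclodextrin-only tablets and no tablet, and inspecting them microscopically for missing tips. Also pick out some specks and wash them in methanol, then water. Drug should dissolve, whereas hydrogel should persist and swell. Move to rats if the needles come out whole and the specks dissolve, and otherwise reformulate first.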